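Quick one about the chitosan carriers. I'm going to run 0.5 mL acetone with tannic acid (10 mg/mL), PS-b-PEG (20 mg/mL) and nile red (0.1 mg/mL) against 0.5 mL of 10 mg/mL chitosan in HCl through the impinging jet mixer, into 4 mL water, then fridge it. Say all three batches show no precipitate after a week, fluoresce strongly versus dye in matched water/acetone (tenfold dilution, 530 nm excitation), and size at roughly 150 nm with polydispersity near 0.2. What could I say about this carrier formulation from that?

In the jet mixer, the acetone is diluted within milliseconds, so the polystyrene blocks collapse and trap hydrophobic material, tannic acid can complex with chitosan and PEG, and the PEG corona limits growth. Nile red barely fluoresces in water but is bright in a hydrophobic environment. Could leftover acetone explain the brightness? It is only about 10% after the quench and 1% in the cuvette, and your matched control covers it.

You could therefore say that the formulation reproducibly gives nanoparticles of roughly 150 nm, with a moderately narrow size distribution, that incorporate a hydrophobic model dye and show no visible precipitation over a week in the fridge. Three agreeing batches make that a sound formulation result.

I'd word it as particles prepared with chitosan, since these measurements don't say how much chitosan is incorporated or where it sits. If you later want to call them chitosan-coated, compare their zeta potential with that of a chitosan-free batch. Likewise, a percentage encapsulation would require separating and measuring the free dye.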